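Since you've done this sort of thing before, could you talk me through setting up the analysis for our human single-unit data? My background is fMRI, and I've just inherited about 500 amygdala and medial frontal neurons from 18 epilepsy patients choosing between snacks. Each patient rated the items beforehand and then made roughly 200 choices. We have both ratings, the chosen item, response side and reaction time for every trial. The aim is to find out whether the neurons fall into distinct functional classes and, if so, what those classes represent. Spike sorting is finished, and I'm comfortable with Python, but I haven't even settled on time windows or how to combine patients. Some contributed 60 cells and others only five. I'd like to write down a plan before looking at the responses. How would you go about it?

I'd fit a regression to each neuron, much like a first-level fMRI model, then ask whether the coefficients cluster more than a continuum would. Pool across patients, but analyse the regions separately.

1. Fix inclusion criteria without reference to tuning: rate above 0.5 Hz, under 3% of interspike intervals below 3 ms, and stable firing over at least 150 trials. Plan a rerun excluding seizure onset zones.
2. Count spikes from 200 to 1,000 ms after the options appear, since human responses are fairly late. Use the 500 ms before the response as a secondary window, and check against reaction times that the first usually precedes movement.
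3. Fit a Poisson GLM with chosen rating, unchosen rating, side, reaction time and a slow drift term. Compare it with a left and right rating model by cross-validation. Sum and difference are combinations of the ratings, so they can't enter alongside them. Get significance from circularly shifting trials.
4. Scale each reliably tuned neuron's standardised task coefficients to unit length, so that clusters reflect tuning rather than strength. Decide now whether opposite signs count as one class (I'd say yes). Run spherical k-means with two to eight clusters.
5. Compare the best silhouette score with 1,000 simulated continuous populations, matched in coefficient covariance and noise and put through identical selection. Shuffling alone is too easy to beat.
6. Label clusters on held-out trials, allowing for mixtures and for no match. If you score variable sets against the clusters, say by adjusted mutual information, the top score can favour too few variables, probably because correlated value signals and differences between sessions merge clusters. Report the best set at each size, and judge how many are encoded from the regressions.
7. Bootstrap by patient and then neuron, and leave out each patient in turn. Keep the five-cell patients, but distrust any class supplied mainly by one person.

Before unblinding, run this on synthetic neurons built from your real trials, with and without classes, and count how many planted classes come back. Perhaps only 10 to 25% of cells will be value tuned, leaving few per region, so you need to know what you could detect. If power is poor, make encoding strength and population decoding your primary analyses, with clustering exploratory.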